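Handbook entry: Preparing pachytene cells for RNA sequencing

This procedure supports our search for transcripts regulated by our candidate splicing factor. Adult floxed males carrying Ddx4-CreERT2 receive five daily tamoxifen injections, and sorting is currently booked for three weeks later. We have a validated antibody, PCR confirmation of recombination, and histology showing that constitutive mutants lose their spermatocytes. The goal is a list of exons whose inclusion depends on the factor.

The spermatocyte loss in constitutive mutants warns that a three-week sort may recover mostly cells that escaped deletion. Protein can vanish within days without division, and deficient cells may die unreplaced. Establish the sorting date first.

1. Fix testes 0, 2, 4, 6 and 8 days after the final injection, because the useful period may be brief. Include tamoxifen-treated controls.
2. Count SYCP3-positive, H1t-positive pachytene cells per tubule in sections staged with peanut agglutinin. A sort can be pure even when most target cells have died.
3. Co-stain for the factor and multiply the count by the negative fraction. This estimates the supply of informative cells.
4. Book the sorter for the first day when most target cells are negative and counts remain near normal. This choice matters most, since escapers contribute normally spliced RNA that hides real targets.
5. Stain an aliquot of every sort before making libraries, because deletion varies between mice.

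Day 2 is a provisional choice with limited support. Extend the series if counts hold and depletion keeps improving.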